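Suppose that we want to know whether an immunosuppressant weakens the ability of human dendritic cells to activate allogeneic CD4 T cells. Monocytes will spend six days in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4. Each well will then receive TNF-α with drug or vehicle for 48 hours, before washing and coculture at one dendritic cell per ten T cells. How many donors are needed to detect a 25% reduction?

A sample size depends on the control response, and these controls mature in medium made for an earlier job. A signal that brings cells to one stage keeps acting while it remains, and may obstruct the next.

Here that signal is IL-4, which is known to oppose maturation by TNF-α. The vehicle wells will have less CCR7 and CD86, and may activate about a third fewer T cells than they could. The drug would thus be tested on cells that are already inhibited, to a degree that differs between donors, and a real effect could be missed. Recruiting more people cannot restore the controls.

Wash out IL-4 before estimating any variance. Collect the immature cells, floating ones included, pellet them, and wash two or three times in large volumes of cytokine-free RPMI, since even 1 ng/mL lowers CCR7. Resuspend in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, add drug or vehicle, and harvest at 48 hours. Calculate the donor number from the spread of paired differences in a pilot prepared this way.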